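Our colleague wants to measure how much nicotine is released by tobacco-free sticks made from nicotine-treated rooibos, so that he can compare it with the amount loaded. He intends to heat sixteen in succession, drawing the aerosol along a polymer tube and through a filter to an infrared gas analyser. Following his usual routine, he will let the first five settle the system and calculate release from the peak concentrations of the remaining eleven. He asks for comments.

The main change I recommend is to keep those first five until he knows how the rig behaves. When IQOS is measured this way, nicotine peaks with the other gases early in the run and becomes steadily more delayed, so the supposed settling period contains the least delayed data. Rooibos sticks and his tubing could behave differently. A reference cigarette would not tell him, as cigarettes lack the growing delay, although build-up reduces the sample reaching the analyser with them too.

He can decide with the following steps, which are the same whether any delay comes from nicotine depositing and evaporating again or from a loaded filter slowing the flow.

1. Clean the sampling path, install a new filter and record the background.
2. Run all sixteen sticks under one puffing regime, logging nicotine and a volatile gas that gives a clear peak.
3. For each stick, subtract the volatile gas's peak time from nicotine's.
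4. Obtain each yield by integrating nicotine mass concentration times flow over time, continuing through the tail. His calculation from peak concentration provides only a ceiling, and a falling peak does not necessarily mean that less nicotine was released.
5. Plot the time gap and the yield against stick number. A widening gap is the sign to watch for.
6. Clean the path again, replace the filter and run a seventeenth stick. A return to the original signal points to the sampling system as the source of any change.

If both plots are flat, he should use all sixteen. If either drifts, the first thing to try is three or four sticks at a time, with a clean path and new filter for each set. Less delay might not bring a truer yield, so he should also collect matching sticks directly on pads, and calculate the fraction released from the short runs once the two methods agree.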